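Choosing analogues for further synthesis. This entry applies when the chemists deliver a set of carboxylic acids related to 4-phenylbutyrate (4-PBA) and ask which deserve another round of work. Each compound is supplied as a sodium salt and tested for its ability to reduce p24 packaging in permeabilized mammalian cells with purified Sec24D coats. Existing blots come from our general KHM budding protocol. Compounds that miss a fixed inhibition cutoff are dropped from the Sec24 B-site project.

1. Retest in 20 mM HEPES at pH 7.2, 110 mM KCl and 2 mM MgCl2 before dropping anything. KHM's acetate binds the B-site arginines that these compounds target. Simple competition multiplies each apparent Kd by 1 + [acetate]/Kd,acetate, so real binders could miss a fixed cutoff.
2. Use chloride for the final membrane wash, resuspension and coat stocks. Otherwise, those components bring the competitor back.
3. Equalize sodium across doses with NaCl. A sodium acetate control could itself occupy the site.
4. Include 10 mM 4-PBA as a reference and Sec24D L750W as complete blockade. Expect the reference to roughly halve p24 packaging, although this varies with the system.
5. Divide the treated/control ratio for p24 by the mean ratio for syntaxin 5, membrin, Erv46 and Rer1, checking that they agree. This separates selective inhibition from reduced vesicle yield.
6. Select compounds from the corrected chloride results. Do not rescale old values, because acetate's affinity and effect size are unknown. To gauge the interference, test both anions at equal ionic strength, with and without 4-PBA.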